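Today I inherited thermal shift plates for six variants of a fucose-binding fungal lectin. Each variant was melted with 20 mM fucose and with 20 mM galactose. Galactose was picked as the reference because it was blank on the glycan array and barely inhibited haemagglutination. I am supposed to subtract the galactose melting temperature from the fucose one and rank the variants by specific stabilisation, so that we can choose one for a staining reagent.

Before subtracting anything, I must measure whether free galactose binds. A separate pocket burying its anomeric hydroxyl would reject array glycosides and leave haemagglutination untouched. Galactose could then bind as tightly as fucose, and subtraction would probably understate stabilisation, perhaps unequally across variants. Nobody knows how common this is.

I will use isothermal titration calorimetry on fucose, galactose and several alternative controls, starting with 50 µM protein and twenty 2 µL injections of 20–50 mM sugar in matched buffer. I will subtract sugar-into-buffer heats and adjust concentrations to finish severalfold above the dissociation constant, Kd. For weak binding, I will fix several plausible stoichiometries and check that Kd holds steady. Flat titrations get repeated at another temperature.

Occupancy, [sugar]/(Kd + [sugar]), decides the control. At 20 mM, a Kd of 1 mM would fill about 95% of sites. I want nearly empty sites in every variant.

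If no calorimeter is available, I will compare concentration series of several dissimilar sugars against buffer-only melts. The ranking waits until then.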